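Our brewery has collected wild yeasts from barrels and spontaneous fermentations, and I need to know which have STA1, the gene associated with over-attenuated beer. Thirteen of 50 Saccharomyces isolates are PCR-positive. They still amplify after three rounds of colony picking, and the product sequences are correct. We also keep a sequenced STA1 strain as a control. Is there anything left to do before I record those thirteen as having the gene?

Yes, you still need to find out whether STA1 is about as abundant as each yeast's own chromosomes. A minute amount of template from the original fermentation could give a repeatable band with the correct sequence, and picking colonies does not reliably clear such signals.

Extract DNA from early purified cultures. Run replicate qPCRs for STA1 and a single-copy reference such as ACT1, alongside your control strain, a negative strain and an extraction blank. Obtain each assay's amplification factor from a dilution curve of Cq against log10 input, using E = 10^(−1/slope). Then calculate R = E_STA1^ΔCq_STA1 / E_ACT1^ΔCq_ACT1, taking each ΔCq as control minus isolate.

Record isolates near 1 as carriers, allowing for differences in ploidy and gene dosage. Those around 0.001 or lower have only a trace signal. If one falls between, test several of its colonies, since the culture may be mixed.

The evidence for these boundaries is thin and comes from bacteria. Sequence a genome from each group, searching the raw reads too, before relying on them for yeast.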